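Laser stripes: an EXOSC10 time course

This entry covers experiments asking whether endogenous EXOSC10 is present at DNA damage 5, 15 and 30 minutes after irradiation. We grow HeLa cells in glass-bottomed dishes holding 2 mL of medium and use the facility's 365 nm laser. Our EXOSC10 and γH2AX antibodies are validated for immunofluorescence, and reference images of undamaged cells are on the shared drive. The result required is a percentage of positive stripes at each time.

EXOSC10 is concentrated in nucleoli, which dominate the picture and probably leave little of it free to reach damage. Simply irradiating and staining therefore misses real stripes. The essential step is to release the protein beforehand, at step 3.

1. Stain undamaged cells with and without the step 3 treatment. Nucleolar signal should fall and nucleoplasmic signal should rise, showing that release works in your culture.
2. Incubate overnight with 10 µM BrdU to sensitize the DNA to the laser.
3. **Add actinomycin D to 40 nM one hour before irradiation.** Use 2 µL of 40 µM stock per dish, giving about 50 ng/mL. This preferentially inhibits RNA polymerase I and lets EXOSC10 spread into the nucleoplasm. Do not raise the dose to get brighter stripes. Recruitment appears to require polymerase II and is impaired by an hour at 8 µM.
4. Stagger the additions and supplement any fresh imaging medium with the drug. Every dish needs equivalent release, or differences in available protein could pass for changes over time.
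5. Irradiate and fix at the planned times. Always retain 30 minutes, when stripes are known to be detectable, to help interpret any earlier negatives.
6. Co-stain for γH2AX, which locates the damage independently. Report the percentage of its stripes that contain EXOSC10, from 20–30 cells per preparation in three experiments.
7. Include an unirradiated, drug-treated dish to check background γH2AX, because actinomycin D intercalates into DNA and causes nucleolar stress.
8. Irradiate a drug-free dish as well. The benefit has not been quantified, so judge it on our microscope.
9. If selectivity is in doubt, label with ethynyl uridine to confirm that nucleoplasmic transcription persists.

State the pretreatment in figure legends, because enlarging the free pool may alter intensity and kinetics. Leave it out when measuring repair efficiency, RPA or RAD51.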